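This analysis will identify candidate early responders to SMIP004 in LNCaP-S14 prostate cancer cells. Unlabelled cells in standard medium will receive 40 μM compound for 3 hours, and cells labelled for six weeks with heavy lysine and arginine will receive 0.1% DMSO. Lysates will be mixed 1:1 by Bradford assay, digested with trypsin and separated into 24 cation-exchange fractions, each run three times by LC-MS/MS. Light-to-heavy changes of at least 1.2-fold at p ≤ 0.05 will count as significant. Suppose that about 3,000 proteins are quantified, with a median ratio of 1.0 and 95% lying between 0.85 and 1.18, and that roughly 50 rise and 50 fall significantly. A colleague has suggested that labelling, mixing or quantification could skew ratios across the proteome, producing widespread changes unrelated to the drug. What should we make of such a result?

Let's draw what our colleague's worry would look like. A Bradford or mixing error multiplies every ratio by the same factor, sliding the whole histogram sideways. Incomplete labelling leaves light peptides in the control and pushes ratios upwards, although six weeks of growth should make that negligible. Arginine-to-proline conversion drains heavy signal from proline-containing peptides, giving an upward tail, while poor quantification broadens the distribution.

Now we draw what we have: a peak at 1.0, with 95% of proteins between 0.85 and 1.18 and balanced tails. To create widespread calls, a bias would need to approach 20% across much of the proteome, and that does not fit. Software normalisation could have centred the median, but that would also have corrected a uniform mixing error, and it could not have produced the narrow spread.

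We should separately ask whether individual proteins differ because of culture history. The heavy cells have spent six weeks in labelling medium, presumably with dialysed serum, while the light cells grew in standard medium. The tight distribution rules out a broad effect, but a few medium-sensitive proteins could be on our list. Likewise, our 1.2-fold cutoff sits just outside the bulk of the distribution, and repeat injections test only measurement precision, so hits near the cutoff may well include noise. Both points affect confidence in individual names, which is what follow-up of a candidate screen is for.

We can conclude that there is no sign of proteome-wide skew, that most protein levels barely move in three hours, and that the roughly 100 proteins, about 3% of those quantified, are a reasonable list of candidate early responders. We would prioritise larger changes supported by several peptides, then confirm them by a label swap in matched media or by immunoblotting drug- and DMSO-treated cells.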